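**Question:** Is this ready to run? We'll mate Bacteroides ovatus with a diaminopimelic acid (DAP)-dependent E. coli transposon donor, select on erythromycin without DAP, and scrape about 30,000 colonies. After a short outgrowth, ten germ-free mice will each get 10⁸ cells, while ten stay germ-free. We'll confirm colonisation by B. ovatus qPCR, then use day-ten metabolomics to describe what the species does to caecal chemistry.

**Best answer:** People will ask whether the dose covers the library, but an average of over 3,000 cells per mutant is ample.

What I notice is that you deliberately add an organism, assume that a later step removes it, and take no measurement that could say otherwise. Selection can leak, bulk harvesting gathers whatever leaked, and a vacant niche can turn rare cells into abundant ones.

Erythromycin won't dependably stop E. coli, so you are counting on DAP starvation. Donor can get past it and show up in the mice, perhaps through cross-feeding or escape from auxotrophy, though nobody can tell you how often. Your "B. ovatus signature" could then include E. coli's effects on acetate, formate, lactate, succinate, ethanol or ethanolamine. The qPCR would be positive and the controls sterile, just as you hoped.

It will be ready once you add donor checks before and after gavage. Beforehand, plate the actual outgrown inoculum aerobically with and without DAP. Zero colonies from N library cells caps the culturable donor fraction at about 3/N, with 95% confidence. If donor grows, add a separate counterselection, such as gentamicin if your donor is sensitive, and recheck purity and insertion diversity.

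Afterwards, however clean those plates look, run shotgun profiling or at least E. coli qPCR on caecal DNA, with germ-free samples, extraction blanks and a donor spike. Back up positives with culture and donor-specific markers, and describe confirmed cases as mixed exposures, giving both loads.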